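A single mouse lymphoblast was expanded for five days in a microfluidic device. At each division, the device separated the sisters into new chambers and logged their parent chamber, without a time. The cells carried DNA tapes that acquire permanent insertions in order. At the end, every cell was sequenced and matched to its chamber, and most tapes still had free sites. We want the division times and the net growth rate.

We can derive the dates from the way edits accumulate along branches. Doing so on a fixed topology is risky when that topology was clustered from the edits, since misplaced cells may drag divisions early and inflate growth. Here the chamber log supplies the pedigree independently, so we fix it and date it as usual.

1. Assume tape k gains edits at a constant rate a(k) until full. On a branch lasting t days, write x = a(k)t. The probability of j new edits is then P(j) = exp(−x)x^j/j!, provided free sites remain. The probability of filling all m remaining sites is 1 minus the sum of P(0) through P(m − 1).

2. Each insertion type has its own probability. Multiply the result of step 1 by the probabilities of the particular insertions gained.

3. Edits are ordered and permanent, so a transition has probability zero unless the parent's edits form the beginning of the daughter's tape. An ancestor can therefore hold only leading edits common to all its descendants. On a true pedigree, this restriction is correct.

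4. Starting from a blank founder, multiply transition probabilities over branches and sum over the permitted ancestral states. Multiply across tapes, assumed independent, to obtain the likelihood.

5. Multiply this likelihood by a birth-death tree density and the parameter priors. Set the origin to five days, which anchors the time scale. The sampling fraction is 1 because every cell was read.

6. Sample node times, editing parameters, and birth and death rates by Markov chain Monte Carlo, for example in SciPhy with topology moves disabled. Confirm that independent chains agree.

7. For each draw, calculate r = birth rate − death rate. Report its median and 95% interval alongside the division times.

8. Compare exp(5r) with the final count, allowing for chance in a small clone, and compare ln(2)/r with the line's usual doubling time.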